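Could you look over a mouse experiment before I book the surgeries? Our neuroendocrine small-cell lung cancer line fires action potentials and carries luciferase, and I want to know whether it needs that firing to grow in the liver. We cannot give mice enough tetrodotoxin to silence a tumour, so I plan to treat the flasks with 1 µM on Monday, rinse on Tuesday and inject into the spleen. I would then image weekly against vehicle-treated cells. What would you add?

The most important change is to keep the cells inhibited while the tumours grow. Tuesday's rinse ends the block, and cells silenced for a day can compensate and become hyperactive on release. You could get larger tumours and wrongly conclude that firing restrains them. Operating quickly is unlikely to help, since the rebound can happen inside the mouse. I would proceed as follows.

1. Run colony assays with vehicle, continuous 1 µM tetrodotoxin, and 24 hours of toxin followed by washout. Expect fewer colonies under continuous block and more after washout. Include a non-excitable line, which should respond to neither. Short-term viability can miss these effects.
2. Measure the activity marker phospho-CREB before treatment, during block and at several times after rinsing. Add patch clamp or calcium imaging if possible, because rebound firing has been inferred from signalling and growth without direct recording. Its duration is unknown, so you cannot assume that resting the cells removes it.
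3. For the mice, express the ligand-gated chloride channel PSAM4-GlyR in your luciferase line. Verify that its ligand, uPSEM817, suppresses firing, since that depends on the cells' chloride gradient.
4. Set up four groups: cells with and without the channel, each given ligand or vehicle.
5. Give uPSEM817 at 0.3 mg/kg intraperitoneally, five days a week. Test ligand withdrawal in culture first, and shorten the dosing gaps if activity overshoots.
6. Begin on day three after injection to test outgrowth. To test seeding, inhibit from injection onward.
7. Follow liver signal and survival to humane endpoints. The animal evidence for this approach is thin, so estimate your effect size in a pilot.

You can conclude that firing promotes growth if verified, sustained inhibition reduces tumour burden while ligand alone and channel alone do nothing. Extra growth after washout would be compatible with that conclusion.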